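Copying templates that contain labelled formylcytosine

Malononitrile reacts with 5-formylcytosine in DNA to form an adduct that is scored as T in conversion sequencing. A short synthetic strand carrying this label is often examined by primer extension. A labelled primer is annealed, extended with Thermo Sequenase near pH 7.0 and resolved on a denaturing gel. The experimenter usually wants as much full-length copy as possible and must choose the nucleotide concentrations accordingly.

Supply 37.5 µM dATP and 150 µM dGTP, with dCTP and dTTP at 75 µM each. Treating the adduct as T and enriching dATP is counterproductive, because either purine can enter opposite it, and A leaves the polymerase paused. The share receiving A is roughly 1.7[dATP]/(1.7[dATP] + [dGTP]), or about 30% with this mixture against 60% with equal concentrations. The formula is borrowed from the related KlenTaq enzyme and estimates insertion only, so judge actual stalling in a terminator-free lane. This mixture does not suit conversion assays, whose signal is A insertion.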